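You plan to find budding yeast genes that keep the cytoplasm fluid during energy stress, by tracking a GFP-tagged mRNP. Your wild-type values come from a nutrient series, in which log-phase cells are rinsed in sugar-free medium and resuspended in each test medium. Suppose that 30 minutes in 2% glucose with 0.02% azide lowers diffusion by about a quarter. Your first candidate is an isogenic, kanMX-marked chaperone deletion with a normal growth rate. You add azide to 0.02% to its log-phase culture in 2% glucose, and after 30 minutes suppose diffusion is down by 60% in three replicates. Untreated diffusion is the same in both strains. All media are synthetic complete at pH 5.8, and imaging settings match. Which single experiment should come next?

A 60% fall against roughly 25% is a large difference, and three replicates make noise an unlikely explanation. Equal untreated diffusion and normal growth argue against a generally sick or crowded mutant. Azide uptake depends on pH, but that matches, as do the dose, duration and imaging. The kanMX marker is an improbable cause.

The two numbers, however, come from cells with different histories. The wild-type protocol was built for a nutrient series, where rinsing away the old sugar is necessary. Those cells passed through sugar-free medium and then met azide in fresh medium. The mutant received azide directly in its growing culture. Using the first as a control for the second assumes that the rinse does nothing.

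I doubt that is safe when the subject is energy stress. Yeast respond to glucose withdrawal within minutes, with changes in ATP, cytosolic pH, translation and stress signalling. Even a short rinse could trigger adaptation that softens the response to azide, and fresh medium adds a further difference. Wild-type cells given azide without that history might also slow by 60%. Matching untreated values don't settle this, because prior handling could matter only once the stress arrives.

Complementation would be the natural next step for a secure phenotype, but I wouldn't build a rescue strain before knowing that there is a difference to rescue. Measuring ATP or aggregation would likewise pursue the mechanism of something that may come from the protocol.

I would next run wild type and the deletion side by side, adding azide directly to log-phase cultures at matched density, with no rinse, and measuring diffusion before and after 30 minutes in three independent cultures each. If wild type also falls by about 60%, the apparent hit came from handling. If it stays near a quarter while the mutant repeats, the chaperone becomes a credible candidate. I can't confidently predict which will happen, but I am very sure this comparison should come first.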